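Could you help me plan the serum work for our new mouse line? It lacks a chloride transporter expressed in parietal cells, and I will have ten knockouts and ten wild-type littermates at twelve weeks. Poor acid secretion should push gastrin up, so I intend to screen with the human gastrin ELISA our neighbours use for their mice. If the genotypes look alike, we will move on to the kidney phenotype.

Put serum from mice already known to have high gastrin, and from their controls, in the same assay as your new line. At least one human kit with a history of use on mouse serum reportedly cannot tell such animals apart. If yours behaves that way, you could abandon a real acid secretion defect, and your neighbours' routine use does not exclude that.

1. Obtain about four Kcnq1 knockouts and four controls of the same age. These knockouts cannot secrete gastric acid and have raised fasting gastrin, so you know what the assay ought to show. Spiked serum is no substitute, because recovering added peptide does not establish that the kit sees the mouse's own hormone.

2. Collect from reference and experimental animals identically. Fast them overnight, put the blood straight on ice, separate the serum cold and freeze it immediately at −80 °C. This routine is workable, though others may do just as well.

3. Reserve aliquots from every animal, so that changing assays will not require more mice.

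4. Dilute one high serum in twofold steps down to the normal range. Run the series with the reference sera and your samples to see whether the kit resolves modest differences too.

5. Read the references first. Keep the kit if the groups differ by roughly the expected amount and the dilution steps are distinct.

6. If either test fails, regard a null in your line as uninformative and run the reserves in a mouse-validated assay. Radioimmunoassay is an option if you have isotope facilities, and at least one does detect the Kcnq1 rise. Should the second assay also fail, review fasting, handling and the reference animals.

Arrange the reference mice now, and postpone the move to the kidney until your line has been measured in an assay that passes.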